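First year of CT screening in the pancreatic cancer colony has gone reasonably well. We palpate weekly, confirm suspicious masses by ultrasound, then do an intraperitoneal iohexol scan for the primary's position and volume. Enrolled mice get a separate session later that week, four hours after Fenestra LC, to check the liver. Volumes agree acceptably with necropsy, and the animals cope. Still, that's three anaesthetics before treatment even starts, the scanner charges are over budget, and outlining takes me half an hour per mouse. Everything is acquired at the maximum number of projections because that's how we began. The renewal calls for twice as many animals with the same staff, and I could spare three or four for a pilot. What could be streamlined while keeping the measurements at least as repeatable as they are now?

I'd merge the two CT sessions and cut the projections. Give Fenestra LC to the awake mouse, wait four hours, then give intraperitoneal iohexol and scan liver and primary together. That saves one anaesthetic and one booking.

- Decide enrolment by ultrasound, so that Fenestra goes only to likely entrants. For clearly palpable masses, doing ultrasound under the CT anaesthetic could get you down to one.
- Pilot the combination in your four mice, scanning just before and 5 to 10 minutes after iohexol. The main risk is that bright fluid obscures the liver surface and small lesions there. If so, keep both acquisitions within one session.
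- Rescan those mice at 24 hours. Fenestra slowly accumulates in KPC primaries, so one next-day scan might cover both jobs without iohexol. Uptake is patchy, in places as bright as liver, so outline by shape and include dim regions. Volume repeatability and metastasis visibility at that delay are uncertain, so check both before switching.
- Test fewer projections without animals by reconstructing existing raw data from every second or fourth view. Half may well suffice for primary volume, but small metastases will disappear first.
- Outline every fifth slice or so at about 100 µm voxels, then interpolate and correct in 3D Slicer or ITK-SNAP, aiming for ten minutes per mouse. Your year of contours could also train nnU-Net if outlining remains the bottleneck.

Set the pass mark beforehand by blindly re-outlining ten old scans. Then scan each pilot mouse twice, repositioning in between, and check volumes against necropsy and liver findings against histology. Include mice with known liver lesions, since clean livers cannot test detection. Once it passes, stagger Fenestra injections to fill a single scanner block.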